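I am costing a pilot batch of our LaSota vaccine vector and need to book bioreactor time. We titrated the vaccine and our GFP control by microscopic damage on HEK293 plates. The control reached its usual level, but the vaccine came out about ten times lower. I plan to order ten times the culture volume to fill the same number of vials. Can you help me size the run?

These titers come from wells that look infected, so they reflect visibility as well as yield. On HEK293, a vaccine may cause only isolated rounding while GFP virus reads clearly. Your shortfall could therefore be missed wells.

Before booking, retitrate both on adherent Vero in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin. Score aggregates and monolayer disruption against trypsin-matched mocks on days 4 and 7. Avoid DF-1, which may show nothing. Evidence is limited, so include HEK293 alongside, in triplicate. Then divide the total infectious units needed, allowing for processing losses, by the vaccine's Vero titer.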